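A cyclin B1 band can fade at moderate doses of the CDK4 inhibitor atirmociclib, then darken at high doses although growth stays blocked. The drug probably reaches related enzymes and arrests cells at a later stage rich in that protein. Thus a readout can move backwards while the intended target remains inhibited.

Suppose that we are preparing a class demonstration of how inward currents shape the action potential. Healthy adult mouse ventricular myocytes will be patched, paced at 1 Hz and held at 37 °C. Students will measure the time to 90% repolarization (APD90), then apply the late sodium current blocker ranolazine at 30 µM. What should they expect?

The prediction rests on one inhibitor, but the readout answers to many related proteins, and inhibiting an opposing one can overturn it. Late current corresponds to CDK4, and APD90 to the band. Students seeing no shortening might decide that the current does nothing.

The analogy cannot supply the direction, but it is known: expect APD90 to lengthen even as late current falls. Ranolazine presumably affects other currents, still unidentified, since its best-known off-target, the potassium current IKr, barely operates in mice.

To demonstrate shortening, apply 10 µM eleclazine, which is more selective. It works even in wild-type cells, suggesting that their small late current delays repolarization. Have students compare each cell's percentage change with vehicle recordings of equal length.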